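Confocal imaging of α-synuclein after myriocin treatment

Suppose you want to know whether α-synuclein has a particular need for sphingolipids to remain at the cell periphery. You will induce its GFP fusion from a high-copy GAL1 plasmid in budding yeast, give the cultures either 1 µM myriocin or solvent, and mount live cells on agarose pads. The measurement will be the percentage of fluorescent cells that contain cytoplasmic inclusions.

1. Prepare both soluble GFP and GFP anchored to the plasma membrane by a C-terminal Ste18 tail. Myriocin sends anchored GFP into inclusions in most cells but leaves soluble GFP diffuse, so the soluble control alone makes α-synuclein look special.
2. Express all three proteins at similar levels, with and without drug, so that abundance does not confuse the comparison.
3. Count cells with inclusions after 6 hours in galactose, giving every construct equal induction.
4. Compare the responses. If anchored GFP behaves like α-synuclein, do not report the relocalization as specific to α-synuclein.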